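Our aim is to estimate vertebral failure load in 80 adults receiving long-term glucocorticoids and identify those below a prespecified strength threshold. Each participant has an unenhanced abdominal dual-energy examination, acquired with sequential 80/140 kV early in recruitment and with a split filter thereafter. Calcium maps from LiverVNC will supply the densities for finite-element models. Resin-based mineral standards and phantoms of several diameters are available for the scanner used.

The natural first attempt is to run everyone through one calcium preset with default corrections. However, the iodine size correction overshoots for calcium. Sequential abdominal maps would miss around a fifth of the mineral, making bones seem weaker, and split-filter outputs could saturate at either limit.

Before modelling, we will therefore scan the standards with both techniques at diameters covering our participants. The slope of low-energy versus high-energy HU will provide each ratio. Its size trend will be measured separately for each technique, since it may be upward for sequential scans and downward for split-filter scans.

All maps will be generated with the iodine beam-hardening correction off, a ratio matched to size and technique, and background-matched basis materials. Enhancement will be converted to concentration with the corresponding calibration.

Supporting evidence is limited to one system, so we will require virtual non-contrast values to agree with the mineral-free standard across concentrations. Increasing residuals will prompt a lower ratio, and decreasing residuals a higher one. Only then will we compute failure loads and apply the threshold.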